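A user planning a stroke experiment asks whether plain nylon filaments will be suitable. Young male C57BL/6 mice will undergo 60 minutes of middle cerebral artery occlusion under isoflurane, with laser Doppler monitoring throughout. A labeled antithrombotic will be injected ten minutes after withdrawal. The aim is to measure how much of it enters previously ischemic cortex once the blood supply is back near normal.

Plain nylon causes trouble when a drug is being judged by how much it improves reflow. Untreated mice regain about 85% of baseline flow after an hour's occlusion, so a real benefit can go unseen. Such experiments call for a collagen-coated filament, which restricts recovery to roughly a third.

This experiment measures drug entry into well-reperfused tissue. Strong spontaneous recovery is the condition it requires, and no improvement in flow is being sought that could be hidden. Coating impairs reflow, whatever the mechanism, and would remove that condition while also roughly doubling the infarct.

Prepare an ordinary heat-blunted 6-0 filament and confirm that it takes the Doppler signal below 20% of baseline. Withdraw it at 60 minutes and verify that flow has returned before injecting. If an individual trace remains low, look for a common carotid tie left in place, a perforated vessel or a displaced probe. Treat a return to near baseline as a successful preparation, and proceed with plain nylon.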